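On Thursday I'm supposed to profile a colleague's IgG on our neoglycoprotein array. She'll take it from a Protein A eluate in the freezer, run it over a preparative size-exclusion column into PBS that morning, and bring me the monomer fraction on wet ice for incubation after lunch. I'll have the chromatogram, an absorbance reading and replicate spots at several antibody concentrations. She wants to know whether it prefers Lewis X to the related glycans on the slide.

The usual approach is to incubate, scan and take the bright spots as the antibody's preferences. Its flaw is that IgG exposed to acid, or frozen and thawed in plain PBS, can show false binding that looks selective, even with a normal analytical size-exclusion trace. That matters when an eluate or a thawed stock goes directly onto the slide.

What goes onto my slide is the monomer fraction from that morning's preparative column. That is a workable way to get clean starting material, and between the column and the array it meets neither acid nor a freezer. Wet ice only keeps it cold. I can follow the ordinary protocol, with no stabilizer and no additional storage comparison.

I'll start by calculating the concentration from her absorbance reading and making the planned dilutions in our usual incubation buffer. While the fraction waits on ice, I'll fit the well chamber, block the slide and write down which dilution belongs in which well. One well gets buffer alone, as it always does, to show what the secondary antibody contributes.

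Next I'll add the dilutions, seal the wells and incubate for our standard time. I'll wash, apply the fluorescent secondary antibody in the dark, wash again and spin the slide dry. I'll scan at a setting that keeps the brightest spots below saturation.

For the analysis, I'll align the grid, subtract local background, set aside visibly misprinted spots and average the replicates. Then I'll plot signal against antibody concentration for Lewis X and each relative, using the lower concentrations to separate strong binding from weak.

If Lewis X stays bright at dilutions where its relatives fade, I'll tell her that the antibody prefers it on this array. If the curves run together, I'll report that it recognizes those glycans about equally.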